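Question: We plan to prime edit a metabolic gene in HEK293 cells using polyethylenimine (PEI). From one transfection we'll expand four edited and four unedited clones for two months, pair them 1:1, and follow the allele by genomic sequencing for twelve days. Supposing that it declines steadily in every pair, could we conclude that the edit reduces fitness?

Best answer: Many people would first ask about silencing, but you are counting DNA, so expression can't hide the allele.

A subtler issue is that a share of a mixed culture can shift for reasons outside the question being asked. Hamster cell stocks meant to lack a surface sugar, for instance, can be overrun by sugar-making cells of unknown origin. In freshly PEI-transfected HEK293 pools, even neutral edits dwindle after about 72 hours, probably because their carriers got the heaviest dose and die or lag.

That explanation requires one side to be still suffering from delivery while the two compete. Your clones will all have had two months to recover before they meet, and independent pairs make a clonal quirk unlikely. Run the competition as planned, and read a consistent decline as evidence that the edit reduces fitness in your culture conditions.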